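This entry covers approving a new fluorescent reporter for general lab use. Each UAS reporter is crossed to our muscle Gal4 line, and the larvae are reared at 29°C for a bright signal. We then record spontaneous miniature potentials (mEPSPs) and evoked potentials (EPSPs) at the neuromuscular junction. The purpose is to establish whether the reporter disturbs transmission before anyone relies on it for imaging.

The customary check compares expressing larvae with wild type, which blames the reporter for whatever Gal4 does. Near 30°C, a muscle driver can itself cut mEPSPs by roughly a third and raise quantal content by half, leaving EPSPs almost normal.

1. Rear wild-type, heterozygous driver, reporter-only and expressing larvae together, because the offset depends on temperature.
2. Calculate each junction's quantal content as mean EPSP divided by mean mEPSP, because normal EPSPs can conceal compensation.
3. Compare driver with wild type. Few drivers have been characterized, so ours needs measuring.
4. Judge expressing larvae against the driver, and reporter-only larvae against wild type. The first comparison tests expression, and the second tests leak or insertion effects.
5. Never approve a reporter merely because quantal content matches wild type. If minis remain small, it may have abolished compensation.
6. Retest failures at 25°C and confirm expression, because heat limits compensation and cooling weakens Gal4. Before concluding that the reporter blocks homeostasis, show that a comparable receptor impairment is compensated under the same conditions.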